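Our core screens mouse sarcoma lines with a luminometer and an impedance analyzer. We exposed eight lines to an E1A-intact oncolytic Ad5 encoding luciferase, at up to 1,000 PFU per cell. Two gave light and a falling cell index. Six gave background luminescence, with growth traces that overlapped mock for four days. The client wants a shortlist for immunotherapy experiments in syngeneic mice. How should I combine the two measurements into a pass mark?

Base the pass mark on E1A, which neither instrument measures. In mouse cells, infection can halt after early expression, leaving reporter and growth unchanged even though the tumor may respond in vivo.

Replate all eight with a permissive human control at 0, 10, 100 and 1,000 PFU per cell. Run E1A Westerns at 24 and 48 hours, with an immediately washed sample for carryover. Check weak bands by RT-qPCR, including a reaction without reverse transcriptase. Any line making new E1A passes. A line fails only if it is negative at 1,000 while the control is positive. Use your existing readings to flag which lines might also suit transgene or lysis work.

Next, measure MHC I and CD80 on all live cells at about 100 PFU per cell. Report treated over mock background-subtracted median fluorescence from three independent runs.

Tell the client that the precedent is limited to one line and backbone. They should confirm efficacy against vehicle, UV-inactivated virus and, where relevant, unarmed vector, then test immune dependence by CD8 depletion.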